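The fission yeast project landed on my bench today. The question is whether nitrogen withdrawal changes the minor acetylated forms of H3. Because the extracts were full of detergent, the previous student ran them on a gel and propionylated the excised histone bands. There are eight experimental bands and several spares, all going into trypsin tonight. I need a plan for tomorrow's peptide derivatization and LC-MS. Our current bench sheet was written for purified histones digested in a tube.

Ordinarily I would use 3 µl of 1% phenyl isocyanate (PIC) for an hour, but peptides coming out of gel do not label fully that way. Some of each would stay in a second, unlabeled form, draining the very peaks I need for minor acetylations. Leaving the tubes in the heat block longer is tempting, but I have no grounds to trust that alone. I need fivefold more reagent as well as an extra half hour.

I will pull the peptides out with 50% acetonitrile and then 100%, skipping the formic acid because it hinders the reaction. After evaporating to under 3 µl, I will top up to 9 µl with water and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5.

Next comes the part that matters most. PIC vapor is toxic, so I will work in the hood, freshly diluting 5 µl into 95 µl of acetonitrile. **Each tube gets 3 µl of this 5% stock and 90 minutes at 37 °C.** If my volumes change, the concentration in mM is about 92 × stock percentage × added volume ÷ total volume, and I am aiming near 105.

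Afterward I will add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt. The products will be more hydrophobic, so my first gradient will run from 10% to 45% B over 50 minutes, with B being 80% acetonitrile and 0.1% formic acid.

The spares go first, because this is one lab's recipe and I do not know the gain for yeast. I will try both recipes and search with N-terminal PIC (+119.0371 Da) as variable, since fixing it would conceal missed labeling. For several strong peptides, I will divide labeled area by labeled plus unlabeled area. That is only a relative score, given unequal ionization and the possible loss of short unlabeled peptides. If it stays low, I will check pH and PIC freshness, then change concentration and time one at a time. Even a good score will not make up for too little histone.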